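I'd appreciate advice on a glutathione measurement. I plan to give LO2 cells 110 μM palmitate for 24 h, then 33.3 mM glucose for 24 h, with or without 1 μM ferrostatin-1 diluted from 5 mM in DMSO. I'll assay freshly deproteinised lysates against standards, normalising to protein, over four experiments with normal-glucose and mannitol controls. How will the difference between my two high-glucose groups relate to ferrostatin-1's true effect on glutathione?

The difference should be a fair estimate of ferrostatin-1's true effect on glutathione in these palmitate-loaded, high-glucose cells, within the scatter of your four experiments.

The one other thing that accompanies the drug is DMSO, which can scavenge radicals and, at sufficient concentration, alter cell behaviour. Going from 5 mM to 1 μM is a 5,000-fold dilution, however, which leaves 0.02% DMSO, or roughly 3 mM. That is a fifth of the 0.1% routinely tolerated in culture, and effects on redox state generally become a concern nearer the percent range. DMSO mainly scavenges hydroxyl radicals, which already react almost immediately with far more abundant cellular material, and it is a poor trap for the lipid peroxyl radicals that ferrostatin-1 intercepts. At this dilution it is very unlikely to mimic or mask the drug's effect appreciably. Matching the solvent in the comparison wells is ordinary practice, but your interpretation does not hinge on it.

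Both high-glucose groups share the same palmitate exposure, glucose concentration and osmolarity, so those do not confound the comparison. Prompt deproteinisation limits glutathione loss during handling, the standards put the readings on an absolute scale, and normalising to protein allows for differences in the amount of cell material recovered. Your normal-glucose and mannitol controls will show how much depletion there was to prevent and whether it reflects glucose itself or the added osmolarity.

Calculate the treated minus untreated difference within each experiment, and report the mean with its confidence interval in nmol per mg of protein. A higher value with ferrostatin-1 would mean that it helps preserve glutathione, plausibly by reducing the amount consumed in dealing with lipid peroxides. A difference near zero with a narrow interval would mean that it has little effect on glutathione under these conditions.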